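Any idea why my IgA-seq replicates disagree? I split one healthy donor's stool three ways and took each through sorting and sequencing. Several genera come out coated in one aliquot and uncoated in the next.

My best bet is that too few cells or reads support those genera. A coating score is a ratio of two abundances, so it swings widely when either is small. Plot the disagreement between replicates against each genus's read count in its poorer fraction. If the flips cluster at low counts, sampling noise is probably the answer. Genera scoring near zero can also change sign without anything being wrong.

These are the causes I'd work through, in order:

- Sparse counts give unstable ratios. Aim for at least 500,000 events and 20,000 to 50,000 reads per fraction, and score only genera above about 0.1% in the presort sample. Check that calls survive changing the pseudocount.
- Contamination matters because sorted fractions contain so little DNA. Suspect it if the flipping genera include Pseudomonas, Ralstonia or others unexpected in stool. Sequence sheath fluid and extraction blanks, and flag anything missing from the presort sample.
- Staining or sorting may have varied, especially if abundant genera flip too. Compare percent positive and purity across your three sorts. Match cell numbers and antibody concentration, leave a gap between gates, and dilute enough to avoid coincident events.
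- Unequal depth between paired fractions can shift scores even after rarefying, possibly because the shallower library loses rare genera during denoising. Calculate log2(positive reads / negative reads) from each aliquot's raw totals. If the flips follow it, resequence to similar depths.
- The aliquots may really differ if you split the stool before homogenising. Stool is patchy, and clumps drag uncoated cells into the positive gate. Make one slurry at about 100 mg/ml in PBS, spin out debris gently, and pass it through a 40 µm strainer before dividing.

If the plot doesn't settle it, repeat the PCR and sequencing twice from your existing DNA. Disagreement within an extract points to low template, library preparation or uneven depth, while agreement puts the problem at extraction or earlier, provided the aliquots still differ.

Next time, keep a presort sample from each aliquot and report continuous scores with their spread, calling a genus coated only when all three agree. If you need the rare genera, magnetic enrichment gives you far more cells, at some cost in purity.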